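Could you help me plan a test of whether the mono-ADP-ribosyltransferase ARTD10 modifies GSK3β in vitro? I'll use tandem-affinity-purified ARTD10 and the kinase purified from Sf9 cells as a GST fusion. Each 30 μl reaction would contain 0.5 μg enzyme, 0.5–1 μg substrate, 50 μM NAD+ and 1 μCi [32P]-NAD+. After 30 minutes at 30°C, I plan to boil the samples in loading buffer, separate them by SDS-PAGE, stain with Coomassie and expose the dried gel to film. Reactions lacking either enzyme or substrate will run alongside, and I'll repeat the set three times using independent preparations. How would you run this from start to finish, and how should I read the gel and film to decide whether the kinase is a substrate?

Your design will answer the question. Call GSK3β an in vitro substrate if a radioactive band overlies the GST-GSK3β Coomassie band in the complete reaction, is absent from both omission controls, and appears with all three preparations.

I would run it as follows.

1. Prepare a master mix on ice containing labelled and unlabelled NAD+ in a buffer such as 50 mM Tris pH 8.0, 4 mM MgCl2 and 0.2 mM DTT.
2. Set up complete, enzyme-only and substrate-only reactions with matched storage buffers. Add a lane with ARTD10 and equimolar GST to assign the label to the kinase portion.
3. Start with enzyme, incubate for 30 minutes at 30°C, add loading buffer and heat briefly, since ADP-ribose linkages to acidic residues are somewhat labile.
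4. Separate on a 10% gel, treating the dye front and running buffer as radioactive.
5. Stain, destain, photograph and dry the gel. Mark it for alignment and take exposures from a few hours to a few days.

GST-GSK3β should run near 73 kDa, well below ARTD10, which runs above 100 kDa. ARTD10 modifies itself, so its labelled band is your built-in positive control. The enzyme-only lane shows whether any labelled fragment runs at the kinase's position, while the substrate-only lane reveals nonenzymatic labelling or a contaminating transferase. Coomassie confirms comparable loading. Do not expect a visible shift, because each ADP-ribose adds only about 0.54 kDa.

Kinase autophosphorylation is not a credible source of signal, because the label is in the adenylate phosphate of NAD+ and you supply no γ-labelled ATP.

If ARTD10 is labelled but the kinase is not, there is no detectable modification under these conditions. If neither is labelled, troubleshoot the enzyme or NAD+. If both are labelled and the controls are clean, GSK3β is an in vitro substrate.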